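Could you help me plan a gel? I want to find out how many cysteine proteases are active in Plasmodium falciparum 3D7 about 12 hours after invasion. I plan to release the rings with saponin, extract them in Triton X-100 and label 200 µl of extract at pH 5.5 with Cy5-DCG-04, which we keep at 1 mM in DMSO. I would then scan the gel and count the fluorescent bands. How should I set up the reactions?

Give the probe an hour in dilute base before it meets your extract. Standard Cy5-DCG-04 is an ethyl ester, and in Triton extracts of rings it labels a number of proteins, only a few of which are active cysteine proteases. Diluting it straight from DMSO would inflate your count. Base treatment makes the labelling visibly more specific, probably by converting the ester to the free acid.

1. Mix 1 µl of your stock, 8 µl of water and 1 µl of 100 mM NaOH, and leave it for 1 h. This gives 100 µM probe in 10 mM NaOH and 10% DMSO.
2. Divide the extract into two 100 µl portions. Preincubate one with 10 µM ALLN for 30 min, and the other with solvent.
3. Add 1 µl of treated probe to each, giving about 1 µM, and label for 1 h at room temperature and pH 5.5.
4. Run equal amounts of protein on one SDS-PAGE gel and scan for Cy5.

Count a band as an active cysteine protease only if ALLN removes it.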